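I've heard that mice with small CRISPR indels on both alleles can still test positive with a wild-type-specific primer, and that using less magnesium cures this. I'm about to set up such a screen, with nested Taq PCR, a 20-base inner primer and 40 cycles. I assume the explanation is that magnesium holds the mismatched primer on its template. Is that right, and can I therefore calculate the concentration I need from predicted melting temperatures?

The effect is real. Small-indel templates can amplify at 1.5 mM MgCl₂, and at mouse loci most indels near the cut stop doing so at 0.8–1.0 mM, even over 40–45 cycles. Your explanation is plausible but unsettled, since scarce magnesium might weaken mismatched priming or might just make Taq less active. A melting calculation therefore won't give you the concentration, especially when about 0.1 mM can separate sensitive detection from no product at all.

Find it at the bench. Take outer PCR products from an unedited mouse, a sequenced mutant with a one-base change in length near the cut, and a mixture containing 1% unedited DNA. Starting with magnesium-free buffer and fixed dNTPs, test each at 0.75, 0.8, 0.85, 0.9, 1.0, 1.2 and 1.5 mM.

Also run an annealing gradient in regular mix, covering Tm +4 °C. Heat alone can suffice, and findings differ among labs for reasons nobody has established. Then work at whichever setting consistently rejects the mutant yet picks up the mixture, and carry those controls through every screen.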